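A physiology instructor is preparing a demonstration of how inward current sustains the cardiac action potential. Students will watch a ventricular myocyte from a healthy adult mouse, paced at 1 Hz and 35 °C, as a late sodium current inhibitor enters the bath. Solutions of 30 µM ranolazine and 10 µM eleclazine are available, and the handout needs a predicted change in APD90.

Between stimuli, C × dV/dt = inward current − outward current, taking both as magnitudes. Removing inward current alone therefore hastens repolarization, but removing still more outward current delays it. Negligible IKr in mice eliminates only one outward term, so sodium block cannot fix the direction. Ranolazine at 30 µM in fact prolongs APD90, presumably through other, unidentified currents. Choose the more selective eleclazine and predict shortening, since even healthy cells appear to carry enough late current. The evidence is limited, so rehearse first, comparing each cell's change from baseline with time-matched vehicle.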